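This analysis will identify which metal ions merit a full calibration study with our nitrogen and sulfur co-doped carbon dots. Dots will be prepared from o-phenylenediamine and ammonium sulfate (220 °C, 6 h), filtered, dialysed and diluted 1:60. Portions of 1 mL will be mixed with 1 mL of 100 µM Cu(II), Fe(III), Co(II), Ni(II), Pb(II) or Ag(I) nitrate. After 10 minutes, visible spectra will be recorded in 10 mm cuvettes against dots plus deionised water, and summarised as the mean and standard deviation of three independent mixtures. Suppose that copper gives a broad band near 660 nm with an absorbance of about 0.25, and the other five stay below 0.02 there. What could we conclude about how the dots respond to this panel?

Each mixture will contain 50 µM metal ion, and the reference will contain dots at the same final dilution, so the dots' original absorbance is subtracted. The reference does not contain the metal salts, several of which are coloured, but their contribution can be estimated. Aqueous Cu(II) has a molar absorptivity of roughly 12 M⁻¹ cm⁻¹ at its maximum near 800 nm, and less at 660 nm. At 50 µM in a 10 mm cuvette, it will contribute under 0.001, hundreds of times less than the observed band. The other salts will likewise be negligible at this wavelength.

An absorbance of 0.25 corresponds to an apparent molar absorptivity of about 5,000 M⁻¹ cm⁻¹ per copper ion added. The band will therefore be read as a strongly absorbing species formed when copper interacts with the dots. Coordination to surface nitrogen or sulfur groups is a plausible origin, although choosing an ion for calibration does not require the mechanism to be settled.

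With the other five ions below 0.02, copper's response is more than twelve times that of any of them. Provided the standard deviations of the three mixtures are small compared with that gap, the ranking is clear. Those five will be recorded as giving little or no response at 660 nm under these conditions.

We would conclude that, among these six ions tested individually at 50 µM for 10 minutes, the dots give a selective colorimetric response to Cu(II). Copper will go forward to full calibration at 660 nm.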